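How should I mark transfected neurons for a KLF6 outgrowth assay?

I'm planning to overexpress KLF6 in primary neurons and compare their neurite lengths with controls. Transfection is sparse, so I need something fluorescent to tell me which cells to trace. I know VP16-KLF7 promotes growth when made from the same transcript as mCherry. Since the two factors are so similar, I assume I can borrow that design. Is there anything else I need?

**Best answer:** Put the color on a different plasmid. Tolerance of a 2A linker doesn't necessarily run in families. VP16-KLF7 copes, whereas KLF6-2A-mCherry can lose around two thirds of the length gain, enough to make a working gene look dead.

Express wildtype KLF6 from CMV with no tag and with the stop codon left in. Co-transfect EGFP at one part reporter to four parts KLF6 plasmid. For controls, replace KLF6 with EBFP in the same backbone and match total DNA. You'll trace the occasional cell that got only EGFP, but that typically dilutes the effect by less than a tenth. Confirm the overlap with a KLF6 antibody.

For rat cortex, use pups about a week old. Allow two to three days, trace βIII-tubulin in 200 or more green neurons per group, and compare culture means from at least three litters.

This problem hasn't been widely replicated. To check a linked construct yourself, run both versions and calculate (linked − control)/(untagged − control) from mean lengths. You want nearly one.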